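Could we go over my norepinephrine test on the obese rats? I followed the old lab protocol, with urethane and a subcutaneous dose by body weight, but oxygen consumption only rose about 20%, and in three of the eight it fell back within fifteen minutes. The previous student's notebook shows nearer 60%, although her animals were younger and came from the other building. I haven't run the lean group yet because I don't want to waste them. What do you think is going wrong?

My best bet is that these rats have less thermogenic capacity, being older, obese and possibly housed warmer. The three fading responses could be technical, though.

1. Compare housing temperatures and recalculate both datasets as absolute oxygen increments, since higher baselines shrink percentages. If housing differed, acclimate for three to four weeks.
2. Subcutaneous absorption is erratic in obese rats. Try intravenous infusion at around 1 to 2 µg/kg/min.
3. Cooling or respiratory depression can cut responses short. Start at 37 °C core temperature, titrate the urethane and check oxygen saturation.
4. Norepinephrine oxidizes, so prepare it fresh with ascorbate. Bitartrate is only about half base.

Pilot two lean rats subcutaneously with fresh drug. A strong response points to obesity or absorption, while a weak one implicates age, housing or setup.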